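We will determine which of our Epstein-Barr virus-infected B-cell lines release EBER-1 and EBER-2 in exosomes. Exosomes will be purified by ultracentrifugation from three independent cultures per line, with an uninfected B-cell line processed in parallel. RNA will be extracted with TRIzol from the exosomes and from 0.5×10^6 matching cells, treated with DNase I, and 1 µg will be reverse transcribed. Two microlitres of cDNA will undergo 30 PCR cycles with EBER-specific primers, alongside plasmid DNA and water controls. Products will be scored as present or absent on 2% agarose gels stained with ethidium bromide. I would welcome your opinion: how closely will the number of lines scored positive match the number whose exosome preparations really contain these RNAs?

Let's put the signal on the board first. An infected B cell typically holds roughly a million EBER molecules, with EBER-1 usually more abundant. Thirty cycles give around 10^7–10^8-fold amplification in practice, and a visible band needs a few times 10^10 short molecules, so we need roughly 10^3–10^4 templates. If we use a tenth of the cDNA and reverse transcription is 10% efficient, that means 10^5–10^6 RNA copies going in, or about one cell's worth.

Could we run short of RNA? Exosome pellets may yield only tens of nanograms, well below the planned microgram. But 10 ng is roughly 10^11 molecules of this size, so EBERs need only make up about one in 100,000. We can use the whole yield and should miss only trace amounts.

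Next we have DNA. The EBER genes lack introns, so viral DNA gives the same product, and neither water nor uninfected cells would reveal it. However, latent cells carry tens of genomes against those million transcripts. If we start with a generous 10^7 genomes in a pellet, and TRIzol and DNase each leave roughly 1%, about 100 reach the PCR, below our likely threshold. Heavy virion production or failed digestion could close that margin, but a line shedding that much material would very probably have EBER RNA in its pellet too. A no-RT tube would confirm this cheaply. Plasmid introduced during PCR setup should show in the water control.

So we should expect the two counts to match closely, probably exactly, with most or all EBER-expressing lines positive and the uninfected line negative. Any discrepancy is likeliest to be a faint EBER-2 band missed in a low-yield preparation. That count describes the preparations, while placing the RNA inside exosomes would take nuclease protection and further fractionation.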